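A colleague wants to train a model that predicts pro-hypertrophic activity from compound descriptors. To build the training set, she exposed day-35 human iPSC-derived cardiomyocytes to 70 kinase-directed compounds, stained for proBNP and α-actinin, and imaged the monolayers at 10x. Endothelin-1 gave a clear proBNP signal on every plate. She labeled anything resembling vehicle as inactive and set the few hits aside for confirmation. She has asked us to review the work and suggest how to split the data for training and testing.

Every inactive label rests on images of human iPSC-derived cells, checked against only a very strong agonist. In these cultures, a compound can raise NPPA or NPPB mRNA two- to fivefold without detectably changing proBNP staining or morphology. Endothelin-1 can pass while such compounds are missed, and confirming the hits never recovers them. The model would learn those errors however the data were split.

Rebuild the labels first.

1. Run quantitative PCR on all 70 compounds, including every imaging negative. Treat cells at least 30 days old for 24 hours, serum-free, at nontoxic doses. Check RNA yield before committing to 96-well plates.
2. Include vehicle, 100 nM endothelin-1 and a moderate control such as 10 nM bryostatin-1.
3. Measure both NPPA and NPPB, since weak agonists may move only one. Subtract the mean Cq of ACTB and 18S from each target's Cq to obtain ΔCq. Fold change is 2^−(ΔCq treated − ΔCq vehicle).
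4. Average technical replicates, then calculate confidence intervals across independent differentiations, ideally four or five.
5. Set the hit threshold from vehicle variability, treating 1.5-fold as an unvalidated starting point. Assign an inactive label only if both controls respond and both genes' upper confidence limits lie below the threshold. Retest ambiguous compounds before training on them.
6. Keep images as supporting data. Read perinuclear proBNP at 24 hours, with brefeldin A for the last three, and cytoskeletal intensity and area at 48 hours. Do not reject plates for lacking enlargement, because even endothelin-1 can leave cell area unchanged and lower fiber area while staining brightens.

The evidence for this imaging gap is narrow, so she should check whether her own images reliably detect bryostatin-1. Once relabeled, the data can be split with close analogs kept together. The model will predict hypertrophy-associated signaling, which does not establish growth.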